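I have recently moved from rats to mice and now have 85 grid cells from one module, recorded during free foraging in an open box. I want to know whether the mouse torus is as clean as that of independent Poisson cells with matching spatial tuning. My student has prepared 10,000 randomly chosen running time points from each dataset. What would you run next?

Also extract each dataset's 10,000 most active running vectors, and give both selections equal standing. Random points tend to hide a recorded torus while sharpening a Poisson one, and high-activity points do the reverse. Add a control whose rates all share one rectified sum of cosines, averaging one, at your mouse's spike-spectrum peaks. Process all six subsets identically, repeating simulations and draws about 20 times. The evidence comes from a few rats, so check whether the ranking flips in your mouse and whether the control follows the recording. Report both rankings.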